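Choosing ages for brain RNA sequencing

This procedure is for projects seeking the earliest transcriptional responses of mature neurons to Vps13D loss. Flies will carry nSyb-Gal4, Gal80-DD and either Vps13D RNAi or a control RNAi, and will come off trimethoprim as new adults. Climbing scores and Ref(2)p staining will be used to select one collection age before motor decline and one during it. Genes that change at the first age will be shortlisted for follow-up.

1. Keep both crosses at 18°C on 1 mM trimethoprim from egg to eclosion. This step matters most. At 25°C the drug only partly silences the driver and adults emerge impaired, so your "early response" genes would reflect developmental injury. Cooling without the drug also protects less well than the two together.

2. Before induction, image larval motoneuron mitochondria and stain newly eclosed brains for Ref(2)p in both genotypes. Expect mild mitochondrial enlargement and some extra Ref(2)p even after cool rearing. Behavior misses this faint leak.

3. Freeze dissected brains at eclosion as a sequencing baseline. Do not substitute whole-head qPCR for step 2, since tissues lacking the RNAi can mask neuronal knockdown.

4. Transfer new adults to drug-free food at 25°C to induce the RNAi.

5. Score climbing against the control from day 1. Performance starts out normal and then falls, which gives you a presymptomatic window. Collect once within that window and once during the fall.

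6. Label differences present at baseline as developmental, and build the shortlist from changes that arise after transfer.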